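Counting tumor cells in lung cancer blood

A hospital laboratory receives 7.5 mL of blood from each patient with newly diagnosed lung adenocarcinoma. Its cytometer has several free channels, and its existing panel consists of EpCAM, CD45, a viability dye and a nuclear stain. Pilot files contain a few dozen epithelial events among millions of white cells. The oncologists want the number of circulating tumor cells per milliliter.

The customary CD45-negative definition undercounts these cells, because some display CD45, which they can acquire from leukocyte vesicles. Their share may be a fifth to two-fifths, but it differs too widely for any fixed correction.

Add a lineage channel containing CD3, CD14, CD16, CD19, CD20 and CD56, omitting any marker the tumor expresses. Keep CD45 in its own channel and stain the blood fresh.

1. Select live, nucleated singlets with generous scatter limits.
2. Set the EpCAM threshold using stained healthy blood and fluorescence-minus-one controls.
3. Divide lineage-negative, EpCAM-positive cells by CD45, retaining both subsets.
4. Sort lineage-positive, EpCAM-positive events separately, since some tumor cells also bear CD3, CD14 or CD16. Judge them by imaging and, ideally, copy-number profiling.

Add both lineage-negative subsets to the verified lineage-positive cells and divide by 7.5 mL. Report each subset with its background in an equal volume of healthy blood. Genomic support for the additional subsets remains thin, so check for copy-number alterations absent from the patient's leukocytes. EpCAM-negative cells and clusters still go uncounted.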